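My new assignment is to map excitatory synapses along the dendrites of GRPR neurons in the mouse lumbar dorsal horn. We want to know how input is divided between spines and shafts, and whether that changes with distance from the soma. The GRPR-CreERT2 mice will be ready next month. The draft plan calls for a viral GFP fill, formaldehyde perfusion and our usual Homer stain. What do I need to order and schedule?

The marker is the thing I need to change. Homer staining is very weak at many excitatory synapses on these neurons and hardly detectable at some, so my map would probably have gaps. A beautiful section would not protect me, because synapses on surrounding cells typically stain better. Nor would in situ hybridisation, since GRPR cells have no less Homer1 mRNA than their excitatory neighbours. They might hold little protein, or the epitope might be masked, but neither explanation has been demonstrated.

I'll use Cre-dependent PSD95-tagRFP, which labels most of their spines and shows up sites where Homer is barely visible. It has to go in with the fill, so I must settle this before surgery.

1. I'll inject 300 nl per spinal site, containing AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and AAV8.flex.GFP (2.58 × 10⁸ gene copies). Control mice will get only the fill.
2. Four to five days later, I'll give one or two 3 mg doses of tamoxifen intraperitoneally. Fixation follows two weeks after that.
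3. I'll stain for glutamatergic boutons and image only dendrites that express both constructs. Some express just one, and a GFP-only dendrite would falsely appear to have no input.
4. With the bouton channel hidden, I'll mark tagRFP puncta in filled spines and shafts, recording each one's distance from the soma.
5. I'll then reveal the boutons and confirm that the puncta face them.
6. I'll compare spine density with the fill-only mice, because additional PSD95 could itself change synapses.

Counts from this label have not been set against Homer counts, so I won't quote a figure for the improvement. I'm ordering both viruses today and building the map from tagRFP.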